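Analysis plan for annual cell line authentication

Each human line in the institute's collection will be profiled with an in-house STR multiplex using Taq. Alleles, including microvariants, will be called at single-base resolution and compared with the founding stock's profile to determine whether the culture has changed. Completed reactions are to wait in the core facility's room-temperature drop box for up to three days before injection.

Residual Taq activity lengthens stored Y43CS Y-STR products by about one base, probably through a second untemplated addition. Susceptible alleles are wholly replaced within days at room temperature. Our multiplex may be vulnerable too, in which case unchanged cultures would show convincing new alleles.

We will therefore compare a control's immediate profile with untreated and EDTA-treated aliquots held for three days at the box's warmest temperature. Untreated submission requires that both remain unchanged. Meanwhile, every reaction will receive EDTA to about 3 mM final as soon as cycling finishes.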